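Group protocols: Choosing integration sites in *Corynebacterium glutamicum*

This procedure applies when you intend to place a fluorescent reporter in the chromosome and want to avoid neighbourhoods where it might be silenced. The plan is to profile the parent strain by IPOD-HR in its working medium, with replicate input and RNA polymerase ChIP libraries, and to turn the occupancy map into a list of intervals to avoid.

1. **Identify long negative domains as well as long positive ones, and file them separately.** Low scores do not guarantee open DNA. In *Vibrio cholerae*, for one strain at least, some quiet, AT-rich stretches overlapping H-NS sites read negative. If our strain shares this behaviour, avoiding only peaks could put the reporter in silenced DNA.
2. **Inspect known silenced islands first, then the remaining negative calls.** Continue even if those islands are positive, since both kinds of domain can occur together.
3. **Apply three tests to each negative call.** Require depletion across replicates before polymerase subtraction, which excludes dips created by the correction. Require good input coverage, which makes the ratio trustworthy. Require low polymerase, which indicates that the region is quiet. A failed call is no evidence of binding.
4. **Record passing regions as possibly silenced.** Attributing one to a particular protein, such as CgpS, takes ChIP or comparable evidence.
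5. **Exclude both sets.** Moving a planned insertion is cheaper than rebuilding a strain, so choose a site outside the positive domains and the passing negative domains.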